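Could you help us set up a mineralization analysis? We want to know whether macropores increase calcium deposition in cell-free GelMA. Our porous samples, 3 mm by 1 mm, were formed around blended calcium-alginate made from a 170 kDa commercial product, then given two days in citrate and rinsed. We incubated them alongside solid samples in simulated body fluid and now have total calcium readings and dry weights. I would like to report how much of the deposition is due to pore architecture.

Those readings cannot yet isolate architecture, because your porous samples may also contain alginate, which binds calcium and adds dry weight. Citrate breaks up the particles, yet 170 kDa chains can outlast a two-day wash, most likely because they move poorly through crosslinked GelMA. I would proceed as follows.

First, and most importantly, prepare a template of about 16 kDa. Heat aqueous alginate (20 mg/mL) to 80 °C and stir under cover for three days. Recover it by 3.5 kDa dialysis and freeze-drying.

Second, recast the samples and extract them with 55 mM sodium citrate in PBS for 48 hours at 37 °C. Treat the solid controls identically, and rinse well, since citrate also binds calcium.

Third, validate the extraction yourself, as it has not worked consistently in all hands. Use fluorescein-labeled versions of the old and new alginate, and view each sample's core before and afterwards. Continue extracting if the new material remains visible.

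Finally, repeat the incubation and compare calcium per initial dry mass. State in your report that imaging cannot rule out trace alginate.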